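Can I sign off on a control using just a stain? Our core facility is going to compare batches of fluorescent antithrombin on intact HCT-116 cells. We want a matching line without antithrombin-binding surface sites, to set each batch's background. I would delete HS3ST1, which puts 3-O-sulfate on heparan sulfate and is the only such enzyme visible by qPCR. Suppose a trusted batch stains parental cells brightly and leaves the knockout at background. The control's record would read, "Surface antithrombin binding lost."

Yes, that result would be enough.

Staining misleads when someone takes it as proof that all 3-O-sulfation has disappeared. In HCT-116, the HS3ST1 knockout loses its antithrombin signal while most of the 3-O-sulfated heparan sulfate measured by mass spectrometry remains. Anyone describing these cells as free of the modification, or arguing that another protein enters them without it, would need to measure the structures or narrow that claim.

Your record concerns surface binding of antithrombin itself, which is exactly what you observe when you add labeled antithrombin to intact cells. The bright parental sample shows that the reagent works, and the dark knockout shows that the sites are gone. Wherever the leftover sulfated material comes from, it isn't producing a signal in the assay you intend to use, so measuring it would not change your choice.

Run the two lines side by side with each new batch, using the same concentration and instrument settings, and take the knockout's signal as background. Sign off on the control with the wording you proposed.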